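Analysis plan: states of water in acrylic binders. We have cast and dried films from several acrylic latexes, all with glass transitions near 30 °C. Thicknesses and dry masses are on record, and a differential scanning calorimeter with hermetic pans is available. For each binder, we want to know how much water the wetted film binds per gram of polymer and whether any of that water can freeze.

Scanning dry film soon after adding water to its pan could miss freezing bound water entirely and understate total bound water by up to half, even with thermal cycling. Water probably needs days to penetrate. We will therefore immerse weighed pieces in excess deionized water for seven days before sealing them in pans and measuring on cooling. Companion pieces will be weighed daily, and if they are still gaining, results will be labeled with the soak time. Any film lacking an exotherm near −45 °C will soak longer before we report zero.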